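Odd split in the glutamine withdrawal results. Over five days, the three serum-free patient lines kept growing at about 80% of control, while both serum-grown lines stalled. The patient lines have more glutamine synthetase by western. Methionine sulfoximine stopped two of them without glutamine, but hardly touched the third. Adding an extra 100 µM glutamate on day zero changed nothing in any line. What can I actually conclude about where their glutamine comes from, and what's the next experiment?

Two patient lines probably make their own glutamine through glutamine synthetase (GS), given their expression and sensitivity to methionine sulfoximine (MSO). That needs a glutamine rescue, since MSO can also inhibit glutathione synthesis. The serum-grown lines need external glutamine under these conditions, although medium and cell origin are confounded.

The third line is unresolved, and I would consider these explanations in order:

- GS may be incompletely inhibited, particularly if it is abundant. Titrate MSO from about 0.1 to 5 mM.
- Glutamine may still be available. Check supplements for glutamine or GlutaMAX, and measure the complete medium.
- The cells may recover glutamine from protein, such as albumin taken up by macropinocytosis.

The glutamate result says little. The patient lines may already make enough, and the serum-grown lines may lack the GS to use it. Serum-free glioblastoma cells can also clear 100 µM within hours, so your dose may have been gone for most of the five days. This varies between cultures, so check the medium at 0, 3 and 24 hours, and retest with regular top-ups if it disappears early.

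Next, I would grow all five lines with and without glutamine, each with and without 1 mM MSO. Use the same base medium, with dialysed serum where needed, and count cells on days zero and five. In parallel wells, add about 0.5 mM 15N-ammonium chloride after a day of treatment, then measure glutamine labelling and pool size six hours later.

- If MSO removes M+1 glutamine and stops growth, and glutamine restores growth, the line depends on synthesis.
- If labelling persists in the third line, inhibition is incomplete, so raise the dose or knock out GLUL.
- If labelling disappears but growth continues, it has another source. Lower the albumin and test fluorescent dextran uptake, with and without EIPA.

To identify the carbon source, add separate wells with uniformly labelled 13C-glucose for 24 hours. Wash twice before withdrawal and refeed every condition on the same schedule, since carryover and secreted glutamine can both blur the comparison.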